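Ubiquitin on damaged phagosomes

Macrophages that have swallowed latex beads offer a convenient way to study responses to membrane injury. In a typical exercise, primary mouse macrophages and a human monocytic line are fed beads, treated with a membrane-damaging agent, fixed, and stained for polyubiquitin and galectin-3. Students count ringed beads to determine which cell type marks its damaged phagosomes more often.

Such counts require rings to be detectable in both cell types. Polyubiquitin antibodies also label cytosol, and bright cytosol could lower the count even when galectin-3 indicates equal damage.

The precedent comes from Legionella vacuoles, usually scorable in intact mouse marrow-derived macrophages and U937 cells at roughly 55–80% positive. Laboratories disagree about masking in U937, and it is untested for beads, so check it directly.

Begin with intact cells at identical, unsaturated settings, comparing damaged with undamaged phagosomes. Wild-type and dotA Legionella provide established positive and negative controls. Where controls separate clearly, score at least 100 membrane-marked phagosomes per replicate, setting the threshold from undamaged ones.

Where cytosol obscures the positive control, withhold judgment and isolate phagosomes from both cell types. Homogenize gently in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors. Clear nuclei at low speed and spin the supernatant onto coated coverslips before fixing and staining. Negative controls and low-background cells should retain their scores. A difference that then vanishes probably reflected masking.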